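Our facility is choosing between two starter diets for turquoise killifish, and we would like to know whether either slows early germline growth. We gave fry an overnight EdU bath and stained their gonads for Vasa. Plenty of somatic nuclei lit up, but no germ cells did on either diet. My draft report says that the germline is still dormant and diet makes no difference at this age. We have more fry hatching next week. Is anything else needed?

Hold that conclusion, because two zeros could conceal a real diet effect. Larval zebrafish germ cells can multiply without picking up detectable EdU from a bath, even when surrounding tissue labels strongly. Not every lab sees this, and I cannot say whether killifish share it. Find out by counting germ cells on alternate days in next week's hatch. If numbers grow while EdU stays negative, discard the dormancy claim.

Alongside those counts, compare diets using phospho-histone H3 (pHH3), which cells produce themselves. These are zebrafish conditions, so first confirm that the antibodies work in your species. Use spare wild types and a no-primary control to choose digestion, primary concentration and tyramide time, then treat both groups identically.

1. Collect closely stage-matched fry into 4% paraformaldehyde and leave them overnight at 4°C.
2. Transfer them to methanol for at least 16 hours at −20°C.
3. Rehydrate them. Clear any obstructing pigment for 10–15 minutes with 3% H2O2 and 0.5% KOH, then digest with proteinase K.
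4. Give them an hour in PBS containing 2% BSA, 2% goat serum, 0.1% Triton X-100 and 1% DMSO.
5. Add mouse anti-pHH3 and rabbit anti-Vasa for a night at 4°C.
6. Use an HRP secondary followed by fluorescent tyramide for pHH3, a 1:500 fluorescent secondary for Vasa, and DAPI for nuclei.
7. Take optical sections no more than 5 µm apart through each gonad, and tally every germ cell once.
8. Report 100 × pHH3-positive germ cells / total germ cells per gonad.

Above all, keep the amplification and accept nuclei stained throughout as positive. Insisting on metaphase or anaphase figures would throw away the prophase cells that help make the comparison workable.

Use the result only to compare germ cells between diets, since possible G2 staining prevents reading it as a division rate. Before recommending a feed, look for a subsequent gap in totals and check cleaved caspase 3 for cell loss.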